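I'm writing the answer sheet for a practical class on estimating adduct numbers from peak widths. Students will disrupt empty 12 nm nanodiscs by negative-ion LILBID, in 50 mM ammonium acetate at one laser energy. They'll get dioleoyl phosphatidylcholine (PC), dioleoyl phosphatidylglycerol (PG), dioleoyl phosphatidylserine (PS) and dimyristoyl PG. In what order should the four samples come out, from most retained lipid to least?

A list like that encourages ranking by the bonds each molecule could make in a vacuum. But such a ranking assumes that those groups are at the interface. Where the holding is done through another region, large chemical differences can have almost no effect.

The scaffold belt mainly meets the lipid tails, which is the probable, though untested, reason that headgroup reasoning fails here. A sheet putting PS and both PGs above PC would mark good measurements wrong.

Expect a three-way tie, followed by dimyristoyl PG. The dioleoyl lipids all give around twenty per scaffold, because retention is no higher with these anionic, hydrogen-bonding headgroups. Dimyristoyl PG gives about half that. Don't let students generalise this to all short chains, since PC stays high with every chain type tested. Smaller discs would also lower the counts.

Have them subtract the bare scaffold's full width at half maximum from that of the lipid-bearing monomer, on a mass scale, and divide by the lipid mass. Absolute values may vary with your instrument, so mark the pattern, and accept differences of one or two as ties.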